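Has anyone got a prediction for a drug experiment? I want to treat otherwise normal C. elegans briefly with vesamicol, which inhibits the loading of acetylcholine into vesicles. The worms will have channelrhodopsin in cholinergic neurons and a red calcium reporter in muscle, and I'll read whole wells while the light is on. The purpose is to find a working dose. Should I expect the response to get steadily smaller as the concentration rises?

Don't bank on it. The genetic loading mutant *unc-17(e113)* gives a normal peak in pooled worms under sustained stimulation, then declines ahead of wild type. Acute drug block needn't behave the same way, but you should check for it, or you could dismiss an active dose as ineffective.

Start with that mutant and two wild-type pools, in three replicates, using your standard blue intensity and a weaker one. This tells you whether you can detect its decline above well-to-well variation, and whether weaker light reveals a peak difference.

Next, run the doses with matched vehicle controls, illuminating for 120 seconds. Take away baseline and the light-induced offset. Plot raw peak against dose, and also overlay the traces after dividing each by its own maximum. If treated wells fade sooner, the mean scaled signal at 90–120 seconds is the first summary to try, checked against fresh controls.

Choose your dose from whichever measure changes reproducibly. If neither does, use an independent release assay before declaring the drug inactive.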